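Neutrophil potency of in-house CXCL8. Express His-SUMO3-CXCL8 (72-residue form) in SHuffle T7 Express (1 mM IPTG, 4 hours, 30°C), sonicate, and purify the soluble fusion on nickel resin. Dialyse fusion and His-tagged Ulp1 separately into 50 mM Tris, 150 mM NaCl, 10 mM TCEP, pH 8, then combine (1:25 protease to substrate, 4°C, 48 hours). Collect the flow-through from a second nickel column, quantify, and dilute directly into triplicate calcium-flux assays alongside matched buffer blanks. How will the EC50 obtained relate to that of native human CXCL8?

The step I would look at hardest is the cleavage buffer. CXCL8 needs two disulphides, Cys7–Cys34 and Cys9–Cys50, which tie its N-terminal ELR motif to the core and position it to activate CXCR1 and CXCR2. SHuffle should form these in a useful share of the soluble fusion, and Ulp1 should leave the correct N-terminus, so the expression strategy is reasonable. The question is whether the bonds survive what follows.

At roughly 1 mg/ml, the fusion is about 50 µM, giving 100 µM disulphide against 10 mM TCEP. That is a hundredfold excess of an essentially irreversible reductant, and air oxidation will not exhaust it. Exposed disulphides are reduced within minutes at this concentration. Cold and folding slow the reaction, but this small protein offers limited shelter, and protection would need to be roughly a thousandfold to outlast dialysis plus 48 hours. I would expect most of it to be reduced. The second nickel column will not help, since TCEP and reduced chemokine both flow through and the protein quantifies normally.

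Dilution is unlikely to rescue it. Taking 50 µM protein to 10 nM still leaves about 2 µM TCEP, and correct air oxidation takes hours or longer, whereas calcium flux peaks within seconds. Matched blanks control for TCEP acting on the cells, but cannot reveal inactive ligand.

Your EC50 will therefore probably be far higher than the roughly nanomolar native value, plausibly by one to two orders of magnitude or more, and the curve may never plateau. Any response may mostly reflect surviving oxidised protein. Cleave without TCEP, or with only about 0.1 mM DTT for a few hours. For existing material, remove the TCEP, refold in reduced and oxidised glutathione, and repurify. Confirm that the intact mass is 4 Da below the reduced form, and assay it beside commercial CXCL8.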